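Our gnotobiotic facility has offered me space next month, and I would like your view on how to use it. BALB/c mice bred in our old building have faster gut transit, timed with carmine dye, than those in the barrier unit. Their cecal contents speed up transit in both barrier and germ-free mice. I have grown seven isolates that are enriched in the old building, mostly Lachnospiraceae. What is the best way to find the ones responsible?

Most people would begin by putting each isolate into germ-free mice. That asks whether it acts alone, and a real driver could fail for want of partners that came along in the cecal contents. Barrier mice may lack those partners too.

Postpone the booking and start with old-building mice. Try vancomycin at 0.25 g/L in their water for two weeks. Proceed only if transit slows to about the barrier level, stays there after withdrawal for your whole testing period, and sequencing shows depleted candidates amid a surviving community.

With the drug stopped, gavage separate groups with each isolate once daily for eight days, then time the dye. Your essential controls are old-building mice given saline, with and without prior vancomycin. Divide the minutes by which an isolate shortens transit, relative to vancomycin alone, by the difference between those controls. A value near one indicates full restoration.

The evidence behind this is slim and concerns another trait, so also run a seven-isolate pool and an unrelated commensal. Then take your hits to the gnotobiotic facility. Failure there would suggest that they depend on context, and they would remain hits.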